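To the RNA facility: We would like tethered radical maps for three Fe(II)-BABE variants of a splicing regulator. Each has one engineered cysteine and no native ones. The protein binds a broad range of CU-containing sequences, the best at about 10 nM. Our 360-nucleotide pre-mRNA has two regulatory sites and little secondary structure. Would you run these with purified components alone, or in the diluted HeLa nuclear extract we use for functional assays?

Thank you for the details. Iron attached at unintended cysteines is the common concern, and your single-cysteine variants dispose of it.

The choice turns instead on putting a broadly binding protein onto a long, uncovered target. Sites that are individually feeble can together hold a good deal of protein when nothing else is using them. On your transcript, scattered CU stretches could recruit each variant and be cleaved. We might then struggle to pick out the two regulatory sites, or to tell your three maps apart.

We suggest the extract. Purified reactions have the attraction of avoiding radical scavengers, but dilute nuclear extract can improve signal over background while preserving the pattern. The probable explanation is that resident proteins crowd the conjugate off feeble sites. As experience is limited to one protein and RNA, we would first run one variant both ways.

The extract reactions would contain 0.1 µM RNA, 9% extract, 1 mM ATP and 20 mM creatine phosphate, though the need for the last two is untested. Please send enough conjugate for 0.9 and 1.2 µM in 33 µL reactions, because tight binding in buffer doesn't guarantee that less will do. Please also send mock-conjugated cysteine-free protein. We will calculate band ratios against it in each condition and map all three variants wherever those ratios are reproducibly highest.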